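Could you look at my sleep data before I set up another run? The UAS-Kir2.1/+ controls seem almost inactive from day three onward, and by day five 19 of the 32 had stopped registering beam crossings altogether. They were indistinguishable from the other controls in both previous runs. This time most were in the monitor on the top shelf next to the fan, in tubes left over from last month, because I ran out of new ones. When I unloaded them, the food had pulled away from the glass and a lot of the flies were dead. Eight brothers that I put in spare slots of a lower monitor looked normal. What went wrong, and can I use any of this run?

Your flies almost certainly ran out of water as the food dried. Month-old tubes and the fan's airflow probably both contributed. The healthy brothers and two normal runs argue strongly against the genotype.

I'd exclude the whole top monitor, including survivors and the first two days, since hunger and thirst alter sleep well before death. Other monitors are usable if their food stayed moist and activity held up to the end. The eight brothers give you a thin control group, so treat this run as supporting data and repeat the full comparison.

For the next run:

1. Make fresh tubes with about 2 cm of your usual food (5% sucrose and 2% agar is standard), and seal that end well with wax. Store them bagged at 4°C for up to a week or so, and let condensation clear before loading.
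2. Move the monitor out of the draft and aim for 60 to 70% humidity, adding a water tray if needed.
3. Spread every genotype across monitors and shelves, so one bad position can't remove a whole group.
4. Check the traces daily, and exclude dead flies before analysis, since they score as asleep.

If you need that top shelf, leave a few fresh tubes there for five days first and see whether the food shrinks.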